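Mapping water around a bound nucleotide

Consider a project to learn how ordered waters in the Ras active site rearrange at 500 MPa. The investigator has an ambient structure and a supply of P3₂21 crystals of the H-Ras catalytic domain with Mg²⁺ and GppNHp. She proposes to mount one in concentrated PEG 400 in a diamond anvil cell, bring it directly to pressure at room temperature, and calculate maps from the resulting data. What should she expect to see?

On that schedule she should expect no map at all. These crystals lose their diffraction when compressed continuously past 300 MPa. It would be natural to conclude that 500 MPa is beyond them, but their response depends on pressure history. Given a night well below the transition, they can diffract well at 500 MPa and higher.

The work should proceed as follows.

1. Load the crystal in a stabilizing medium. Mother liquor enriched to 55–65% PEG 400 is workable.
2. Bring it to about 200 MPa and hold it there overnight. This is the step on which the water analysis depends.
3. Climb to 500 MPa the following day, inspect a test image, and collect the data.
4. Refine the protein model, then place waters where both the density and the hydrogen-bonding geometry support them.
5. Compare with ambient data from the same medium and temperature, cut to the same resolution. Fewer waters are visible at poorer resolution, which can otherwise be mistaken for an effect of pressure.

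The benefit of the hold is known qualitatively, so no particular resolution can be promised. The best holding pressure, shortest wait and best ramp rate have not been established. Nor is it known whether waiting at the target would do as well. If a crystal has already failed, she can leave it at 500 MPa overnight and examine an unexposed region. Recovery would mean that waiting there is enough.

The cause is also unsettled. The pause may permit a slow, cooperative conformational switch, or prolonged contact with PEG may strengthen the lattice. The procedure applies in either case, and she need not choose between them to locate waters.

She should schedule the extra night and adopt the hold if the data are usable. If they are not, she should try a much slower ramp, another medium or another crystal form.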